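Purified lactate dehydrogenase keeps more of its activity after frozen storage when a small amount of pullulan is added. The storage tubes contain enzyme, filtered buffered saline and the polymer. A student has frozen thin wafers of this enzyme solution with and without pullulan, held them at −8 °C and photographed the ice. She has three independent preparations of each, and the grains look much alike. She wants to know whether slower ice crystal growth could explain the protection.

The right comparison follows from how the grains arise. Rapid freezing produces many tiny crystals. During annealing, large crystals grow at the expense of small ones, because this reduces the total boundary area. An inhibitor slows that process.

At a fixed time and temperature, we can therefore write the grain size as G(with additive) = f × G(without additive), where f is below one for an inhibitor. Dividing one measurement by the other gives f, but only for the mixture tested.

That restriction matters when an additive protects cells. Cells may change its behavior, so f can be near one in buffer and lower in a suspension. One would then need G(additive + cells)/G(cells) alongside the cell-free ratio before rejecting the mechanism.

These tubes hold purified enzyme in filtered saline, and the wafers were made from the same solution. No cells are present to alter f, so the ordinary two-group comparison is correct:

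1. Use enzyme solution with and without pullulan at its protective concentration, so that only the additive differs.
2. Drop 6 μL from about 1.5 m onto a slide at −78 °C to start with fine grains.
3. Anneal at −8 °C for 20 minutes, giving both groups equal time to coarsen. The existing photographs will serve if their conditions were matched in this way.
4. Under polarized light, average the sizes of the ten largest crystals per field. Average the fields to obtain one G for each of at least three independent preparations per group.
5. Take natural logarithms, which turn the factor into a difference: d = mean ln G(with pullulan) − mean ln G(without pullulan).
6. Calculate f = exp(d), and exponentiate the confidence limits of d likewise.

If the interval lies tightly around one, she can report no detectable inhibition under these conditions and investigate other explanations. A wide interval calls for more replicates.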